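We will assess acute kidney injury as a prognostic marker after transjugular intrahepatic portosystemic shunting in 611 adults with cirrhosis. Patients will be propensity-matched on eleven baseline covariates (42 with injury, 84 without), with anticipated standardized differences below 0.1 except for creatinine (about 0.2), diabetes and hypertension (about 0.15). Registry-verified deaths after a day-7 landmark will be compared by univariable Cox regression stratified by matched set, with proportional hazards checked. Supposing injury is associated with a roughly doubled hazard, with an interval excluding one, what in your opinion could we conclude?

I first ask what would produce this hazard ratio if kidney injury carried no information of its own. Death is registry-verified, and the landmark avoids crediting injured patients with guaranteed survival, provided injury is classified by day seven and both groups are alive then.

The obvious alternative is that injured patients started out sicker. If one standard deviation of creatinine raises the hazard by roughly 30 to 50%, an imbalance of 0.2 gives a ratio of only 1.05 to 1.08. Diabetes and hypertension might add a few percent each. Without a real association, I would expect roughly 1.1 to 1.2. For creatinine alone to produce a doubling, it would need an implausible thirtyfold hazard per standard deviation. Adjustment might trim the estimate and take a marginal interval across one, but most of the association should remain.

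Injury could also reflect unmeasured circulatory or hepatic deterioration. That matters for causation, but a prognostic marker is allowed to work that way.

I would conclude that, among day-seven survivors, kidney injury marks roughly twice the mortality hazard of otherwise similar patients. With 42 injured patients, the size is imprecise, and the result does not show that preventing injury would improve survival.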